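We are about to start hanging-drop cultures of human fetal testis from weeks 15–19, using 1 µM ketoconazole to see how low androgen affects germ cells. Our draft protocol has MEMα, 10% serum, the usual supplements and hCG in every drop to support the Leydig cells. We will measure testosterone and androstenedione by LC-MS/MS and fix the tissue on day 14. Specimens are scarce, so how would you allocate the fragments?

Move hCG out of your shared medium and into an arm of its own. Its stimulation may overcome ketoconazole's partial block, leaving you counting germ cells in tissue that was never short of androgen. Your controls should manage without it, because even at these ages a 14-day pool holds enough testosterone to show inhibition.

Split every specimen three ways: vehicle, 1 µM ketoconazole, and 1 IU/mL hCG as a check on responsiveness. Keep DMSO at 0.1% throughout, and add no LH. Put one 1 mm³ piece in each 40 µL drop, change the whole drop every 48 hours, and combine the collections from each piece.

For both steroids, work out 100 × (1 − treated/that specimen's vehicle mean), and pair your tests by fetus. Expect testosterone to drop by only about a third to a half, so read unchanged germ cell counts cautiously. If suppression is weaker, pilot other doses while watching cord structure, cleaved PARP and BrdU, since 10 µM can disrupt cords.

Masking is poorly documented, and not every group sees it. Add a ketoconazole-plus-hCG arm to your first specimens, and use hCG routinely only if you need it and suppression survives.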